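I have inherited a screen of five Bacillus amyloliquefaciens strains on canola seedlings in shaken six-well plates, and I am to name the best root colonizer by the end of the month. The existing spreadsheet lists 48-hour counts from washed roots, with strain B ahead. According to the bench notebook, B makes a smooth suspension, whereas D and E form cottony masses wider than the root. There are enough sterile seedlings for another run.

What happened to those masses during washing? If they slid off, D and E were scored on a remnant, and B may lead only because it lost less. Cleaning the roots more thoroughly would deepen that bias.

I will allow exactly two unhurried dips per root and photograph extra seedlings in the well and once dipped. Above all, I need to see how well each strain reaches another root, since loose aggregates could help with that.

That means twelve seedlings per strain, colonized for 48 hours and dipped. Six get counted directly. Six become donors, each sharing fresh medium with a tracked sterile seedling for another 48 hours at 90 rpm, without further inoculum. Then I dip and harvest the recipients.

I will sonicate until counts plateau, look for surviving clumps, and calculate CFU/mm as colonies × dilution factor × suspension volume ÷ (plated volume × root length). Should the mean log rankings disagree, with obvious losses in the photographs, I will lean on the recipients. Performance in soil would still need testing in pots.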